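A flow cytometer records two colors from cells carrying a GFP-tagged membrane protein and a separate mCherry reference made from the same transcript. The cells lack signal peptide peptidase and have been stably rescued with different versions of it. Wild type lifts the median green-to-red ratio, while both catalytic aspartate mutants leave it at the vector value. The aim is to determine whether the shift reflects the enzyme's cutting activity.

Build another rescue line with a PAL-motif mutant, verified to leave a known substrate uncut despite having both aspartates. The reason follows from the signal. At steady state, green reflects synthesis divided by the degradation rate constant, and red corrects for synthesis. Their ratio therefore tracks lifetime, which either proteolysis of another factor or protective binding could extend. Aspartate substitutions can disable both routes. Calculate (mutant − vector)/(wild type − vector) from replicate medians, and co-immunoprecipitate in parallel. A value near one makes cleavage unnecessary, whereas zero is uninformative if binding also disappears.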